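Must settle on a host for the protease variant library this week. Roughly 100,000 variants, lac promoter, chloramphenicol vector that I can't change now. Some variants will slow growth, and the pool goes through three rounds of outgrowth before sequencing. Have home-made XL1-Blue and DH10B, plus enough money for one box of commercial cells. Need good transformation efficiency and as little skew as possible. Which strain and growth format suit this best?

I'd buy electrocompetent XL1-Blue and do all three outgrowths on plates. Its lacIq keeps the protease repressed, which matters most for skew, and commercial cells should comfortably cover your library. DH10B transforms well but lacks lacIq. Avoid XL10-Gold and XL2-Blue, whose standard versions are already chloramphenicol resistant.

Electroporate desalted DNA, recover for one hour in SOC, and spread on large LB plates with chloramphenicol (normally 25 µg/ml) and 1% glucose for tighter repression. Include 10 µg/ml tetracycline to retain the F′ carrying lacIq. Aim for at least 3 million transformants, ideally 10 million, counted on dilution plates. Pilot the ligation in your home-made cells first, with a vector-only control.

If your cat gene comes from Tn9, as in pSU vectors, use about 10 µg/ml chloramphenicol throughout, provided that stops untransformed cells plated at the same density. XL1-Blue carries IS10, and with burdensome inserts higher doses can select for its insertion upstream of cat. Your library may be unaffected, but digest the final pool to check for a backbone 1.3 kb too large.

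Grow at 30 °C just until colonies are small, then scrape, mix thoroughly and replate about 10 million cells each round. Plates limit how far fast growers can take over. If you must use liquid, keep the glucose, start around OD600 0.05 and harvest by 0.5.

Freeze aliquots and sequence the initial pool as well as the final one, since enrichment of stop codons will reveal selection against active protease. If the cells can't arrive in time, pool several electroporations of your own XL1-Blue.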